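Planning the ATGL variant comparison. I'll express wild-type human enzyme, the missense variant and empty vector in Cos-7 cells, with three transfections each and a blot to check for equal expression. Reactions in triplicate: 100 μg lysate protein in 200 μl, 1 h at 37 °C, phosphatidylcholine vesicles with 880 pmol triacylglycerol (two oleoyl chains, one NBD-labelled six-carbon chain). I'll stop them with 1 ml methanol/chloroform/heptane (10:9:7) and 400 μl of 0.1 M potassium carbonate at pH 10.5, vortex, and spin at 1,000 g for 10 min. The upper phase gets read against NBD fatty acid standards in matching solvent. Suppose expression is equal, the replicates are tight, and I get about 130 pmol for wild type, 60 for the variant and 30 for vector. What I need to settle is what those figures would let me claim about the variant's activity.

The readout depends on separating product from substrate, since both carry NBD. At pH 10.5 the released short-chain acid is ionised and moves into the aqueous methanol phase. Intact triacylglycerol is uncharged and has two oleoyl chains, so it strongly prefers the chloroform/heptane phase. Could a little still carry over? The vector reading caps it at 30 of 880 pmol, about 3%, and that figure also includes endogenous Cos-7 lipase activity. Every tube has the same substrate, protein load and solvents, so any carryover is essentially common to all and disappears on subtracting vector. It cannot account for the 70 pmol gap between wild type and variant.

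After subtraction, wild type gives 130 − 30 = 100 pmol and the variant gives 60 − 30 = 30 pmol. With 0.1 mg protein for one hour, these correspond to 1.0 and 0.3 nmol per hour per mg lysate protein. The ratio is 30%. Using the raw figures would give 46% and overstate what the variant retains.

Wild-type reactions release the label from only about 15% of the substrate, so depletion should have little effect on the ratio. These are one-hour average rates at a single substrate concentration, and they do not separate altered turnover from altered substrate binding. Equal expression means that the loss is not explained by there being less ATGL protein.

For the statistics, I'll average the technical triplicates, subtract the matching vector value and use the three transfections as n. I'll compare the variant with both wild type and vector, since tight replicates should resolve both differences.

I can claim that the variant is a partial loss of function. At equal expression, it retains about 30% of wild-type activity against this NBD-triacylglycerol in Cos-7 lysate, a reduction of about 70%, and remains measurably active above background.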